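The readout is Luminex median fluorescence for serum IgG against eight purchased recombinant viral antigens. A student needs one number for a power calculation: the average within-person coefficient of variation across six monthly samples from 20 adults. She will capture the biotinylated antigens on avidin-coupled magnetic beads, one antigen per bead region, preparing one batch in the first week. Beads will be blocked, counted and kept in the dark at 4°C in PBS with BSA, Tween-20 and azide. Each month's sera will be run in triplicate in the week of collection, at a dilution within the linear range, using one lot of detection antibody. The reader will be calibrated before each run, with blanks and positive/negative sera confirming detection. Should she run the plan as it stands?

Let's see what ends up in that coefficient of variation. She wants the movement in each person's IgG, but she'll get everything that differs between monthly runs. The sera are tested promptly and within the linear range, so neither serum ageing nor saturation looks troublesome. Triplicates reduce pipetting noise, one detection lot removes lot changes, and calibration keeps the reader's optics comparable.

But the IgG has to bind antigen before the reader sees anything, and that antigen will have spent anywhere from days to five months in liquid at 4°C. One bead batch sounds constant, but will it be the same reagent at the end? Darkness protects the bead dyes and azide stops growth. Neither keeps eight different recombinant proteins folded. And although biotin binds avidin very tightly, the attachment isn't covalent, so some antigen could come off over months. If the regions are stored mixed, it could even settle on spare sites on another region, and its antibodies would be read under the wrong name.

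Would she notice? Calibration doesn't test the antigen, and a positive serum can lose a good deal of signal while remaining positive. Since everyone's first sample meets fresh beads and everyone's last meets old ones, bead age is completely tied to sampling month.

Would it be big enough to matter? Suppose the signal fell steadily by a quarter across the six runs. That alone gives a CV of about 11%. If the true variation were 10%, she'd measure nearly 15%, roughly doubling her calculated sample size. We don't know that the beads will drift that much, but nothing here rules it out, and established antiviral IgG is often steady enough for modest drift to dominate.

She could make fresh beads monthly, but that swaps ageing for batch variation. IgG keeps well frozen, though, and she can't calculate her number until the last collection anyway, so waiting costs her almost nothing.

So I wouldn't run it as it stands. She should freeze aliquots at −80°C as they arrive, prepare the beads after the final collection, and assay everything together, with each person's six samples on the same plate.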